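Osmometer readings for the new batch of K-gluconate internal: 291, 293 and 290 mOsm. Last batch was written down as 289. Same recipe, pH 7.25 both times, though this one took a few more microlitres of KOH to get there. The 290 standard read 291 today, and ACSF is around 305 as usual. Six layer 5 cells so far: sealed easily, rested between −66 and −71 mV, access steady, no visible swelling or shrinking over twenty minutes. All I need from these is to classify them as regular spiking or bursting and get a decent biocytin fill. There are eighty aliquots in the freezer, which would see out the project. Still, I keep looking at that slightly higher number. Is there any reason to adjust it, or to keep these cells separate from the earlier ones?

No, use the batch as it is and pool the cells with the earlier ones. Your readings average about 291 mOsm, and the standard read 1 high, so the solution is effectively 290 against the previous 289. That difference is smaller than the spread of your three readings.

The rest is just as reassuring:

- A few extra microlitres of KOH is ordinary variation between batches, and you reached the same pH.
- The internal is about 15 mOsm below your ACSF, which is a normal gap for slice recording.
- Easy seals, steady access and resting potentials of −66 to −71 mV are what you want from layer 5 cells, and a meaningful osmotic mismatch would usually show as swelling or shrinking within twenty minutes.

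A difference of 1 or 2 mOsm will not turn a regular spiking cell into a burster or affect a biocytin fill. Adjusting it would mean thawing good aliquots to add a few microlitres of water per millilitre, for a change your osmometer could barely detect.

Note the batch against each cell as you normally would, and keep each day's aliquot on ice to preserve any ATP and GTP. Those eighty aliquots are fine to see out the project.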